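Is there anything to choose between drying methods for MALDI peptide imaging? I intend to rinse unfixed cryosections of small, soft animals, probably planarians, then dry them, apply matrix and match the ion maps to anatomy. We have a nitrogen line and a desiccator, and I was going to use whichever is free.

A quick preparation could leave you mapping broken anatomy, because rinsed, unfixed planarian sections crack with both. Dry those from isopropanol in a supercritical CO₂ dryer. That minimizes cracking, although the benefit has only been judged by eye.

For other animals, or before buying equipment, dry adjacent rinsed sections conventionally, with and without a longer isopropanol soak, photographing them before and after. Keep either treatment if it gives intact tissue and good peptide images. If both crack, try supercritical drying, and switch only if cracking drops while peptide signal and localization hold.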